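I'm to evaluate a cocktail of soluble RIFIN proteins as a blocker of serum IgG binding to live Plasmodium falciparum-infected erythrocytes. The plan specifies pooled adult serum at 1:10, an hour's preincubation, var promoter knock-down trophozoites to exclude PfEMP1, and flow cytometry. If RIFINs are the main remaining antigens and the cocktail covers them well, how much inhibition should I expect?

I'm tempted to write "nearly complete", but that equates turning expression down with taking a protein away. Repressed systems tend to keep some output, and a strong probe will see it. I remember that engineered T7 promoters in E. coli never quite shut off however much repressor is supplied, so models that ignore the leak promise too much repression.

My leak would be PfEMP1, and adult immune serum is rich in antibodies to it. Apparently it accounts for around half the binding to these cells. RIFINs won't compete for that, so even an excellent cocktail might stall near 50%, and I'd wrongly reject it.

I need targets with that PfEMP1 gone. I'll ask for a matched SBP1 knockout, which fails to export it to the surface. Failing that, I'll trypsinise the knock-down at 10 µg/mL for 15 minutes at 37 °C, add inhibitor and wash. RIFINs reportedly survive this, though not 1 mg/mL, so I'll blot for them after both doses, then measure inhibition on the mildly digested cells.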